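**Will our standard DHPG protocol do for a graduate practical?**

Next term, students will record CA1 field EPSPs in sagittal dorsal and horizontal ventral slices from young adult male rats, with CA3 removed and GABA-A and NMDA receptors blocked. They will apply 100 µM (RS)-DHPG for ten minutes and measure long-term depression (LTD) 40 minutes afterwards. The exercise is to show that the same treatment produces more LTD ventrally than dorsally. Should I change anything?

Each LTD value arises from two things: how far the synapses can be depressed, and how sensitive they are to DHPG. At 100 µM, both your preparations reach only around half their maximum. That matters when someone reports the value as capacity, which takes a full concentration–response curve to measure.

Your students only have to show that one treatment depresses ventral slices more than dorsal ones. The customary concentration is right for that, and the conclusion needs no estimate of either maximum.

Keep the slice level and cutting method consistent within each region across benches. Have students stimulate at one to ten times threshold, before the drug and 40 minutes after it, and graph EPSP slope against fibre volley amplitude. They can then work out percentage LTD as 100 × (1 − second gradient / first gradient).

Run the practical at 100 µM as planned, and have the class compare its dorsal and ventral values.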